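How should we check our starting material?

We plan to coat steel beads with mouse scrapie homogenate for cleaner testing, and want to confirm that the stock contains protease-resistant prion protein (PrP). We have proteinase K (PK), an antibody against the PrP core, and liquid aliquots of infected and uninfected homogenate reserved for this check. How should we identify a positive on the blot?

Best answer: Losing the epitope to digestion is a common fear, but your antibody binds the part that survives.

A steel project does raise the question of whether a standard criterion will exclude unusual positives, much as MRI brightness masks can exclude cortex dimmed by EEG equipment. That requires samples lacking the expected trait, as when PrP digested on steel survives without its downshift. Your aliquots never touch the beads and will be digested in suspension, where trimming is expected.

Use the conventional test. Run both homogenates with and without PK. Uninfected signal should disappear, and infected bands should move down 6–8 kDa, from roughly 25–35 to 19–30 kDa.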